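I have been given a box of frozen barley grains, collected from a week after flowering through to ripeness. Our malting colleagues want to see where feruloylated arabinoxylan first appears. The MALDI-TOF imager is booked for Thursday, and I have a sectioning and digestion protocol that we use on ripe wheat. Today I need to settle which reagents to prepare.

Ordinarily I would spray xylanase and map m/z 745 and 877, but in immature grain that can produce a picture of acetylation. Young wheat releases so much acetylated oligomer at 743 and 875 that the M+2 isotopes, about a tenth as intense as their parents, bury the ferulate peaks. Our TOF cannot split a 0.01 Da gap.

I don't know that barley behaves the same way, so I'll look for 42 Da ladders in xylanase-only sections of each age. If they are absent throughout, the old protocol stands.

Otherwise, neighbouring sections at all ages get GH11 xylanase together with a CE6 acetylxylan esterase, for three hours at 40 °C in a saturated chamber. Base is no shortcut, as it would take off my ferulate too. I'll make sure the esterase spares a feruloylated standard, then increase it until the earliest sample has no ladders.

I will believe a map when 743 and 875 are gone and 745 and 877 survive. Then I can follow the feruloylated-to-nonferuloylated ratio as a relative measure.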